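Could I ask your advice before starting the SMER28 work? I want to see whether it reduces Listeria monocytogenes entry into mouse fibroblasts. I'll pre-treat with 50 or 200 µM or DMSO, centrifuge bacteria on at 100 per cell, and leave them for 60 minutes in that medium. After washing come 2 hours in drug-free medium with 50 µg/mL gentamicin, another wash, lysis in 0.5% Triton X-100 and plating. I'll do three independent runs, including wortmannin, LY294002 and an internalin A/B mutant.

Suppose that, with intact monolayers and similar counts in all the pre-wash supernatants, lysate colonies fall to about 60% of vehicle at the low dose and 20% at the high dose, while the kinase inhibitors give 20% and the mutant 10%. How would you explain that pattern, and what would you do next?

Colony counts reflect bacteria that entered and then survived, so the comparison assumes that the other steps match between treatments. Direct antibacterial activity or cell loss could break that assumption, but either would need to be large to explain a fivefold fall. Similar supernatant counts and intact monolayers argue against both. Gentamicin and Triton are applied equally after drug removal, so their effects should largely cancel.

SMER28 also induces autophagy, which might increase killing after entry. However, it would have to eliminate about 80% of the bacteria otherwise recovered, within a short period spent mostly without drug. Wild-type Listeria evades autophagy efficiently, making this a less likely main explanation.

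The likeliest reading is a dose-dependent reduction in entry, by about 40% and 80%, approaching the internalin-independent level shown by the mutant. Internalin A binds mouse E-cadherin poorly, so the relevant route is probably internalin B acting through Met and PI3K. The match to wortmannin and LY294002 fits inhibition of that pathway without proving a shared target.

The next step is inside/outside staining immediately after infection, with matched DMSO, to separate attachment from uptake. Adding SMER28 only after entry would test effects on survival, while measuring Akt phosphorylation after internalin B or HGF stimulation would test the proposed signalling block.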